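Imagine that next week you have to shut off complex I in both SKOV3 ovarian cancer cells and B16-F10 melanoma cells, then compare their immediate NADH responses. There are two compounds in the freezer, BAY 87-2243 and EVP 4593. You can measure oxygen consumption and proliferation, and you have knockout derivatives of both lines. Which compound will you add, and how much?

You'll be tempted to use one dose for both. But BAY 87-2243 blocks SKOV3 acutely at about 1 µM, while the melanoma needs about 20. For EVP 4593, it's roughly 100 and 200 nanomolar. Those numbers come from few replicates, so center your titrations on them.

Take a basal oxygen reading. Add your inhibitor, then oligomycin, then FCCP, which you've titrated separately, then rotenone and antimycin A. Keep DMSO matched, at 0.1% or below. You want the lowest dose that kills maximal respiration. Growth won't tell you that.

Now, doesn't 20 micromolar sound dirty? Ask the cells that have no complex I. Melanoma knockouts grow unhindered in that much BAY 87-2243, but the same concentration of EVP 4593 slows them, so it's hitting something else. At 200 nanomolar, it spares them.

So run parents and knockouts against vehicle for 72 hours, in high glucose with pyruvate and uridine. Check in permeabilized cells that ATP synthesis drops with pyruvate/malate and survives with succinate. Then use either compound, at each line's lowest blocking dose, provided only the parents slow.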